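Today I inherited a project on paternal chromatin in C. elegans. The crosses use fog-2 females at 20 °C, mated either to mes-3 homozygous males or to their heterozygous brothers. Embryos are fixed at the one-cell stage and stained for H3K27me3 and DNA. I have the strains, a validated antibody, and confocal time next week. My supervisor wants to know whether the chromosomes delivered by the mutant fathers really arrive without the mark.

A rushed answer could mistake poor antibody penetration for an unmarked pronucleus, so I need a positive signal inside every embryo I score. The oocyte's chromosomes will supply it.

Do I also need different mothers? I would if I were asking whether these embryos become sterile adults. That outcome reportedly requires mes-3/+; fem-2(ts) mothers, and the conditions known to work are feminization at 24 °C and offspring rearing at 15 °C. The evidence for that requirement is limited, but fertile offspring from fog-2 mothers would be hard to interpret. My embryos, though, are fixed at one cell. I am observing what the sperm delivered, which was determined in the father, and no germline has to fail for me to see it. The existing crosses are suitable.

1. I'll isolate females as L4s so that they are unmated, then set up both crosses at 20 °C.
2. I'll dissect the mothers the following day, freeze-crack and fix the embryos, and stain both groups together with the same antibody mix. A slide without primary antibody will show background.
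3. I'll choose embryos whose parental chromosome sets are still separate, using position and polar bodies to identify each pronucleus.
4. I'll collect stacks at identical, unsaturated settings and exclude embryos without clear maternal staining.
5. With filenames masked, I'll outline each set in the DNA channel, subtract background from its H3K27me3 signal, and divide the paternal value by the maternal one.
6. I'll repeat this with three independent sets of crosses and compare the ratios between father types.

If paternal staining sits at background with mutant fathers and is clear with their brothers, I can conclude that the mutant sperm deliver no detectable H3K27me3. I'll write that up with the parental genotypes and temperature.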